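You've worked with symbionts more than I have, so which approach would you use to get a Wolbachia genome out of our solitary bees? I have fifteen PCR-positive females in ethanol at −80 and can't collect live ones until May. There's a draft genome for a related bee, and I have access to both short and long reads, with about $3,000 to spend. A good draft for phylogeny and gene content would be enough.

I'd use the females you have, pick the most heavily infected, and sequence total DNA with short reads. That usually gives a good enough draft. Ethanol storage doesn't necessarily rule out selective host lysis, but fragile Wolbachia could be lost with the bee cells, and you're unlikely to need it.

1. Blot off the ethanol and extract each bee separately, using ovaries if they dissect cleanly, or otherwise the abdomen with the gut removed.
2. Rank the extracts by qPCR of wsp or ftsZ against a single-copy bee gene.
3. Sequence the best three at 2 × 150, about 20 Gb each, which should fit well within budget. With a 400 Mb host and one Wolbachia per haploid host genome, that gives roughly 50-fold coverage. Don't pool bees, since their strains may differ.
4. Assemble with metaSPAdes or MEGAHIT and bin by coverage, composition and taxonomy. Use the related bee only to help label host contigs, since insect drafts can contain Wolbachia sequence.
5. Reassemble the bin's reads, check with CheckM or BUSCO, and annotate with Bakta. Expect about 1.1 to 1.6 Mb, and aim for over 95% completeness. Duplicated markers suggest multiple strains.

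If coverage is below about 30-fold, top up the best library. Save long reads for fresh ovaries in May if you find mixed strains or need to resolve prophage regions, where short reads can leave cif genes fragmented or apparently absent.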